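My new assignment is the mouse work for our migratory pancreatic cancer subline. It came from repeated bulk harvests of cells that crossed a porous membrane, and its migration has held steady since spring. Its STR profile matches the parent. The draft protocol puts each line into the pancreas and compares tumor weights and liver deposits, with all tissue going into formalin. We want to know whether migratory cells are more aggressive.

I should measure the selected cells' share of the injected batch and of every lesion, so the protocol must reserve unfixed tissue. Bulk harvests can carry along plenty of parental-like cells, which may take over in the mouse. Steady migration and a matching STR profile do not exclude them, and tumor weight cannot tell me whose growth I measured.

Before booking animals, I will compare both lines by DNA-content flow cytometry, sorting any distinct peaks for separate copy-number profiles. If nothing distinguishes them, I will consider barcoding characterized clones.

Assuming DNA content works, I will count each population on injection day. At necropsy I will freeze part of each lesion for DNA and stain nuclei from the rest with DAPI. The share I need is selected nuclei divided by all human tumor nuclei, leaving out doublets and mouse stroma. Because ploidy can change, a population-specific amplification or another marker must confirm ancestry.

If that share collapses in the liver deposits, I cannot credit them to the migratory cells, however numerous the deposits are.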